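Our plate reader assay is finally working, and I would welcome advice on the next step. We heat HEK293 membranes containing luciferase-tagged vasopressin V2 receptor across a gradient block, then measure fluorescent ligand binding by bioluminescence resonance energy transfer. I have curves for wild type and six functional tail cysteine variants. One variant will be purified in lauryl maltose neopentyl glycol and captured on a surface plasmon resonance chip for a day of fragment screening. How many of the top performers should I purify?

Your receptor is heated in a bilayer, but on the chip it will be surrounded by detergent. However precise the optical readout is, it can miss a dependence on palmitate that appears only after extraction. It can also penalize a variant that would be nearly as stable as wild type once purified. Purify all six, plus wild type, on a small scale.

Put each into the chip running buffer, matching ligand and any cholesteryl hemisuccinate. Incubate at about 40 °C, changing the temperature if wild type decays too slowly or quickly to follow. Cool timed samples on ice, measure specific binding and divide by the unheated value. Your reader will serve if it detects binding reliably in detergent. Choose by the fraction retained, whatever the earlier curves suggested.

To learn which cysteines to protect, run tandem mass spectrometry on protease digests of wild type and variants, omitting reduction and alkylation. Palmitate adds 238.23 Da, although it is easily lost and a missing signal proves little.

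Support for this reversal is limited to one receptor, so your rankings may agree. Either way, verify the winner with reference ligand injections across a full day.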